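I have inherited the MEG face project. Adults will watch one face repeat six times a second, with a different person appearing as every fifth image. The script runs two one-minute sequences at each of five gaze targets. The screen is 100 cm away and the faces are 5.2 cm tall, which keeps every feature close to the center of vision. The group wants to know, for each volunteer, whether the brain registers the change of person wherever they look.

Those faces span only 3°, and that is the first thing I must change. Small faces sharply weaken the identity response, without evidently making gaze irrelevant. In EEG of this duration, I would expect only about one adult in seven to pass at all five targets. I could easily mistake a faint signal for a dependence on gaze.

Detection levels off near 6.7°. Height is 2 × distance × tan(angle/2), so I need about 11.7 cm. If scanner time forces me down to one target, I will put it just below the nasion, although its advantage is tentative.

I will pick the 1.2 Hz harmonics from the group spectrum, skip multiples of 6 Hz, and sum the segments around them over occipitotemporal sensors. For each volunteer and target, I will subtract the noise mean from the peak and divide by the noise SD, requiring z > 1.64. Noise comes from about 20 neighboring bins, leaving out the adjacent and two most extreme ones.

EEG rates may not transfer to MEG, so I will pilot both sizes first.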